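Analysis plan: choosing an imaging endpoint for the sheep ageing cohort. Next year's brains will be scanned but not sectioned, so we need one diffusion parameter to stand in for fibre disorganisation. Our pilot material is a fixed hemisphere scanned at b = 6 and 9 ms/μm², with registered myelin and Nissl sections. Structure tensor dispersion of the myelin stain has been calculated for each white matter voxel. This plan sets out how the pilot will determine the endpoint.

The endpoint will be chosen from a joint regression of all stain metrics. Dispersed white matter tends to contain less myelin, so a slope on dispersion alone also carries a density effect. Both effects lower anisotropy, and only a small shift in the spherical mean separates them. An unadjusted analysis could confidently select extra-axonal fraction and commit the cohort to tracking density.

1. We will compute stained area fraction and dispersion for both stains and inspect their correlations.
2. Each shell will be reduced to its rotationally invariant l=0 (mean) and l=2 (anisotropy) measures.
3. We will fit Y = Xβ with all four centred metrics and an intercept, which gives the baseline signal.
4. Each metric's signal change will be Δy = βδ, where δ is its 0.1th to 99.9th percentile range. Bootstrapping voxels will give its covariance C.
5. We will draw about 20,000 parameter sets from fixed-tissue priors and perturb each parameter, moving fractions in opposing pairs. From these we will learn the signal derivative's mean μ and covariance Σ as functions of baseline.
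6. Candidates will be scored under Δy ~ N(aμ, a²Σ + C), integrating over change size a in both directions, and then normalised.

The winner for myelin dispersion will become the endpoint only if plots and chi-squared distance show that its predicted pattern matches the measured one, since even a poor match can score nearly 100%. A pure dispersion effect should leave both shell means effectively unchanged. If nothing matches, we will report the effect as unexplained. Single-metric fits will serve only to reveal shared variance, and Nissl dispersion will not replace myelin dispersion.

This approach has little validation, tests one change at a time and cannot adjust for unmyelinated axons. We will therefore check that the choice holds in sections withheld from the fit.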